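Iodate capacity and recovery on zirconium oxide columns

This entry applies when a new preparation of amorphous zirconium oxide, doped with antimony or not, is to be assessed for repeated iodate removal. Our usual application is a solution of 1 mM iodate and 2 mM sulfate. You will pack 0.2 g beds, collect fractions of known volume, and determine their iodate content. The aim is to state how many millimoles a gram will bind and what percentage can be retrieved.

1. Prepare the solution the column will really treat, with the same iodate, competing ions and pH. This choice affects the result most. Pure 10 mM iodate inflates capacity, by about tenfold relative to 1 mM iodate with 10 mM sulfate. It also leaves a tenth to a fifth on the bed after stripping, which our application usually does not. Chloride and nitrate are too weakly competitive to replace sulfate.

2. Load a fresh bed until effluent iodate holds steady at the feed value. Stopping sooner underestimates capacity.

3. Rinse with about 15 mL of deionized water and save the rinse. This keeps unbound iodate from being counted as bound.

4. Strip with 0.1 M NaOH until further release is negligible, so that a slow tail is not mistaken for a residue.

5. Calculate bound iodate as total fed minus loading effluent minus rinse. Capacity is bound iodate per gram, and recovery is stripped iodate divided by bound iodate. Because small assay errors can mimic a loss, confirm any shortfall by measuring iodine on the solid when the run is finished.

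6. Wash the bed, pass 0.1 M HCl until effluent and inlet pH match, and rinse briefly with water. After sulfate-rich feed, acid restores all the uptake, but 1 M NaCl or 0.1 M NaOH restores only some.

7. Carry out about four cycles and tabulate the first separately. New antimony-doped oxide can show low initial uptake and recovery even when sulfate is in tenfold excess.

8. Repeat the measurement whenever the application changes. Complete recovery has not been established for real waters, trace iodate, dilute sulfate-free feed, concentrated iodate with sulfate, or loads left to age.

9. Record the feed composition beside every result, since the values belong to that feed. Use the later-cycle capacity and recovery for design.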